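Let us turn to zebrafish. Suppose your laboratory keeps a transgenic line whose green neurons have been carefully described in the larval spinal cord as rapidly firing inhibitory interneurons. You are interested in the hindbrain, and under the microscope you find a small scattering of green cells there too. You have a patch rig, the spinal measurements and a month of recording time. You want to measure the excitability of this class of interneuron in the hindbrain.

Most people would copy the spinal values and allow wider margins, which assumes that green means the same thing in both places. Yet a transgene often labels only a subset of neurons, and the subset can change with the region. Your scattering may be an entirely different cell type.

Mice show how large the error can be. The G42 line marks fast-spiking cells in neocortex. Its sparse cells in piriform cortex are adapting neurons with about seven times the resistance, spikes around a millisecond wide and a third of the maximum rate. That picture rests on modest evidence from juveniles, and it supplies no numbers for fish. You must find those yourselves.

First, compare the number and position of your green cells with a broad reporter or stain for the intended class. Be suspicious if they are much rarer or sit elsewhere.

Second, measure resistance with a small pulse and divide the voltage change you want by it. If you find 1 GΩ and want 5 mV, step by 5 pA. Sample at 20 kHz for millisecond spikes, and faster for briefer ones.

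Third, record green spinal neurons in the same preparation. When those behave normally, you have little reason to blame your dissection for a hindbrain difference.

Fourth, and most decisively, record hindbrain cells identified by the broad reporter. For both groups, collect resistance, time constant, rheobase, spike half-width, peak rate, sag, the ratio of last to first interspike interval, and interval variability. Subtract each feature's overall mean, divide by its standard deviation and cluster using Ward's method. If your line's cells form their own group, study the class with the broader reporter.

Finally, confirm the class marker by staining. Your line may pass these checks. The mouse somatostatin reporter GIN is also sparse in piriform cortex, and its cells remain regular-spiking. Scarcity tells you that identity needs testing.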